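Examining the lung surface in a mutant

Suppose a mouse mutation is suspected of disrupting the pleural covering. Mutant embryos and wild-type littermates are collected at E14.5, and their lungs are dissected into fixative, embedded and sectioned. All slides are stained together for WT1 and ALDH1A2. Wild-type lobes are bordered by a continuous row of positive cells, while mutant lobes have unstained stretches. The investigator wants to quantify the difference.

These two markers become unreliable when embryonic lungs spend about a week in air-liquid interface culture, where even controls may lack an outline. Here the lungs went straight into fixative and the littermates stain correctly, so ordinary scoring applies.

On coded sections from matched levels, divide the length of marker-positive surface by the total intact surface examined and multiply by 100. Average the sections within each embryo, then compare genotypes with embryos as replicates. Report a consistent reduction as decreased mesothelial marker coverage in the mutant.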